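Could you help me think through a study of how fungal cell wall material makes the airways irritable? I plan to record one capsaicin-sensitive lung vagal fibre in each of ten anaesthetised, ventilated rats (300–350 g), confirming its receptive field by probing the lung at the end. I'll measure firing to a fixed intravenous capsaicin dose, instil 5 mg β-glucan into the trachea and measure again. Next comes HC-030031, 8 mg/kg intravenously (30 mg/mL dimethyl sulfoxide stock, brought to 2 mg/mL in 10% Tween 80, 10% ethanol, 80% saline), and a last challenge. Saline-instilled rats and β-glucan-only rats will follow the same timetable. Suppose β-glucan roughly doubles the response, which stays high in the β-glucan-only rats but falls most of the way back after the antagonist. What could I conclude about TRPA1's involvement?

We are borrowing a before-and-after method that works best with soluble drugs in nearly inert carriers, so let's check our materials. β-Glucan may be particulate and deposit unevenly, but each fibre is its own reference, and the β-glucan-only rats show that sensitisation persists.

HC-030031 is poorly soluble, so its carrier needs more thought. We inject 4 mL/kg, delivering roughly 0.3 g/kg each of ethanol and dimethyl sulfoxide and 0.4 g/kg of Tween. To explain the reversal, these would have to nearly halve firing. Once distributed, ethanol is roughly 10 mM and dimethyl sulfoxide roughly 5 mM, far below nerve-blocking concentrations, and ethanol tends to enhance TRPV1 responses. The detergent and volume could briefly disturb blood pressure and capsaicin delivery, but with slow injection and pressure allowed to settle, so large a suppression is unlikely. Giving the β-glucan-only rats matching vehicle would confirm this without extra animals.

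We could reasonably conclude that TRPA1 contributes substantially to maintaining the sensitisation. Capsaicin itself acts through TRPV1, so the likely role of TRPA1 is to amplify the fibre's response. This is evidence from one systemic antagonist, and it does not show that β-glucan acts directly on TRPA1, or that the relevant channels are on the recorded fibre.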